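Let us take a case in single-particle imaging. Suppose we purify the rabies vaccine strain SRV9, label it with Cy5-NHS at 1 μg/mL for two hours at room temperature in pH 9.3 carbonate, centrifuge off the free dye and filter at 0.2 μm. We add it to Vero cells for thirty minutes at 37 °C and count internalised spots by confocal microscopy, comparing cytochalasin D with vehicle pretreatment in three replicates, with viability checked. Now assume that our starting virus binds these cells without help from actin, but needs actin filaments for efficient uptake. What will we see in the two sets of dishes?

Let's follow the virus through the preparation and ask whether it still enters as it did at the start. Carbonate at pH 9.3 keeps amines reactive, but also exposes the envelope to alkali, while Cy5 modifies lysines on the glycoprotein that binds the cell. To change our answer, these would have to disable most particles or redirect their uptake. Rabies glycoprotein's major conformational switch is triggered by acid, and 1 μg/mL dye is only roughly micromolar, with hydrolysis competing for it. We therefore expect light labelling and perhaps some lost titre, with entry largely preserved.

Next come the spin and filter. The particles are roughly 75 by 180 nm, so a 0.2 μm membrane will lose some, along with aggregates. That lowers the count in both sets of dishes, while favouring the single particles we want. Leftover dye will be mostly hydrolysed, and little should survive separation to form misleading spots.

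Then we have the cells. Dilute vehicle should do little and is matched, but cytochalasin D also makes cells retract and round up. Since binding continues, we could mistake surface virus for internal virus, especially at the thin edges of Vero cells. This would understate the inhibition, although we would have to misclassify much of the surface pool to erase it. Confocal stacks scored against the cell boundary should separate the pools well enough. We should also keep the drug present during the thirty minutes, because its action is reversible.

So we expect vehicle dishes to show many Cy5 spots inside the cytoplasm, with some still at the surface. Cytochalasin dishes should show clearly fewer internalised spots per cell, with virus still bound around the membrane and some residual entry. With viability preserved, that difference reflects the virus's need for actin for efficient uptake.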